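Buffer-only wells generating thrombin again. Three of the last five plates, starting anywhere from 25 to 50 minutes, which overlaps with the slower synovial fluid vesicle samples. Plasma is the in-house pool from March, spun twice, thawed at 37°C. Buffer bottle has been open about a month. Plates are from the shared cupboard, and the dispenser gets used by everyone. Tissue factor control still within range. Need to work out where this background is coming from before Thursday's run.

My best bet is contact activation, given the late, variable onset. The tissue factor control would mask it. I'll check which tubes the March pool was collected in and run one plate before Thursday, with six blanks per condition:

- I'll add corn trypsin inhibitor, about 40 µg/mL. Suppression means contact activation. I'll keep it only if tissue factor activity is all I need, since it also suppresses the vesicles' contact signal.
- I'll compare hand pipetting with the dispenser. Cleaner manual wells suggest tissue factor carryover, requiring a thorough clean or dedicated tubing.
- I'll try fresh filtered buffer and a sealed plate separately, replacing whichever is responsible.
- I'll respin plasma at 20,000 g for 30 minutes. Improvement implicates residual vesicles or platelet fragments.

If the plasma is activated or nothing helps, I'll switch to a pool collected in low-contact-activation citrate tubes, such as Sarstedt Monovette. Meanwhile, samples overlapping their plate's blanks need repeating. Once blanks are flat, blocking tissue factor pathway inhibitor may help slow samples finish.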